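Size exclusion is often used to count a protein's subunits. Because elution depends on shape and dissociation as well as mass, an assembly of six can emerge where four are expected and seem to confirm a published structure.

Gel selection is meant to isolate DNA that cuts itself shorter. Carried-over salt lets some uncut strands fold compactly and travel with the cut ones, inflating apparent activity. In both methods, arriving at the expected place is mistaken for being the expected molecule.

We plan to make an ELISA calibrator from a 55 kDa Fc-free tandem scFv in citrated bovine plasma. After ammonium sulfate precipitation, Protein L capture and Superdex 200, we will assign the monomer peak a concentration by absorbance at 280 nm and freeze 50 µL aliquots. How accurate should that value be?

Here too, position alone vouches for identity. Anything travelling alongside the target is added to its total, as folded DNA is added to cut DNA. Expect the assigned concentration to be too high, along with every result calibrated against it.

Despite the binding charts, Protein L eluates from bovine plasma can contain IgG, probably through sheer abundance, as well as albumin–product complexes and a kappa-chain species of about 50 kDa that follows the monomer. Unlike folded DNA, these are foreign molecules, so unfolding the sample will not correct the value.

1. Exchange the neutralised eluate into PBS, pH 7.2.
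2. Pass it over Protein G and keep the flow-through. IgG binds, while the Fc-free product passes. Check IgG removal by ELISA, and check product recovery.
3. Run Superdex 200 and exclude the dimer shoulder, where albumin complexes concentrate.
4. Silver-stain about 500 ng per fraction on 8% nonreducing gels, and compare reduced samples. Kappa dimers, which may survive Protein G, should drop to about 25 kDa.
5. Check albumin by blot, and pool the cleanest fractions before assigning a concentration.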